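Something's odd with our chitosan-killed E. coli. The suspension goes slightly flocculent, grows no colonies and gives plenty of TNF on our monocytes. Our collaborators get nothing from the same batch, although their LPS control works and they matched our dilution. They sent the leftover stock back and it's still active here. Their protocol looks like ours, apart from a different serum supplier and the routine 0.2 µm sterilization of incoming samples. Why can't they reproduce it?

Their 0.2 µm filtration is almost certainly removing the activity. Killed E. coli are too large to pass through, especially when flocculated, and chitosan binds LPS, so much of the released endotoxin probably stays behind too. Their LPS control is either unfiltered or passes through.

Ask them to skip the filter and resuspend the stock thoroughly before each dilution, using wide-bore tips because the flocs settle and pipette unevenly. To confirm, either lab can split one aliquot, filter half and compare TNF at identical dilutions. The filtrate will probably look clear and be largely inactive.

If their rules require sterile incoming material, send aseptically prepared aliquots with your culture results. Include a broth enrichment of washed material, since carried-over chitosan can suppress survivors on plates. Irradiation or heat treatment is a fallback, but recheck activity afterwards.

Only if unfiltered material also fails would I pursue the serum, by sending some of yours for a side-by-side test.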